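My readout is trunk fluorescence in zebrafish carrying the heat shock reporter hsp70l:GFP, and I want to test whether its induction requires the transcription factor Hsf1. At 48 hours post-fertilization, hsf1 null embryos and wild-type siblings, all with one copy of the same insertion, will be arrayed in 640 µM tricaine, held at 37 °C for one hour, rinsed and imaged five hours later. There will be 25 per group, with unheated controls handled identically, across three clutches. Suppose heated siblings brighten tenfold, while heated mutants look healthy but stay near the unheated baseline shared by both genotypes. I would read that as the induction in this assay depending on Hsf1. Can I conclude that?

I need to know whether anything besides loss of Hsf1 could keep the heated mutants dark. Reporter dosage and position are matched, since every embryo has one copy of the same insertion. Chance silencing would hardly track genotype across three clutches with 25 embryos per group.

Heat shock is ordinarily given to unanaesthetised embryos, so I should consider the tricaine. At 640 µM it is about 170 mg/L, a normal anaesthetic dose, though it could be more stressful at 37 °C. If it blocked induction generally, or if arraying prevented adequate warming, the siblings would not brighten tenfold. The identically handled unheated groups account for induction by tricaine or handling alone. Tricaine might still modify the response to heat, but my claim concerns induction in this assay, which includes the anaesthetic.

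Could the combined stress simply leave the mutants unable to make GFP? Hsf1 protects against heat damage, so that is plausible in principle. However, erasing a tenfold response would take a near-complete failure of expression through five hours of recovery, which fits poorly with healthy-looking embryos. Five hours also allows ample time for GFP to mature. A much later response remains possible, but would fall outside this readout.

Next I consider the baseline. This promoter can be active in the lens without heating, but I am measuring the trunk, and both genotypes start at the same level, so the contrast is not an artefact of normalisation. Any lingering maternal Hsf1 would tend to preserve induction in mutants and could not explain its loss.

None of these alternatives accounts for the pattern, and dependence does not require me to show direct promoter binding. I would run the experiment as planned and, given that result, conclude that trunk reporter induction in this assay depends on Hsf1.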